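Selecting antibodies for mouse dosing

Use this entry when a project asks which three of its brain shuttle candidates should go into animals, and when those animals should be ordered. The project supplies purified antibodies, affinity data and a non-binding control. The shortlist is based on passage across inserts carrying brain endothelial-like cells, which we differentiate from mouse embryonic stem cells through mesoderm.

Antibody in the receiving chamber arrives by transport through cells and by leakage between them. These cells need about a week to close their junctions, so a shortlist made on the 48-hour human iPSC timetable may reflect leakage.

1. Apply collagen IV (80 µg/mL) with fibronectin (20 µg/mL), because this gives about twice the resistance of laminin-511.
2. Seed 1 × 10⁶ cells/cm² and feed daily with 10 µM retinoic acid present, because the barrier stays weak without it.
3. Log (resistance − blank) × area daily. Be patient with day 3 values near 140 Ω·cm², since 350–400 is typical four days later.
4. Assay on the plateau, within days 5–10, accepting only inserts of at least 300 Ω·cm² to limit leakage.
5. Divide accumulation rate by area and donor concentration to obtain Papp, then apply 1/Pe = 1/Papp − 1/Pblank to remove the filter's effect. Shortlist candidates clearly exceeding the control.
6. Schedule animals after sample analysis, because rankings need confirmation in vivo.

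These values derive from one line, so repeat the time course whenever the line changes.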